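Two blank stains might persuade you that a mouse lacks its engineered proline-arginine repeat protein. Yet denatured extracts can contain it. Both antibodies need an accessible target, and the protein possibly folds out of their reach.

Likewise, bursting, drug sensitivity and stress signalling all suggest a weak yeast wall. Retained glycerol can produce all three, probably by raising internal pressure against a reinforced wall. In each case, one weakness runs through every test.

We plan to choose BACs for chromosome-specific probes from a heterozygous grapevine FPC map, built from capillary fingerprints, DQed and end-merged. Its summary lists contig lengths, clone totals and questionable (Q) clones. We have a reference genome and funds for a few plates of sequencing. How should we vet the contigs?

The handiest checks reuse the evidence that built the map, so they inherit its mistakes. The DQer, merge audits and stricter rebuilds all trust shared bands. Unrelated regions sharing many can pass everything, putting probes on the wrong chromosome.

Such chimeras can date from the initial build, and leftover Q clones are a warning. Labs' results are mixed, so test this on our map.

1. Rank contigs by Q clones divided by total clones, starting above roughly 20%.
2. Align repeat-masked BAC end sequences from along each to the reference.
3. Include random low-Q contigs, and compare chimera rates.
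4. Split where at least two clones anchor to each of two chromosomes, never on Q fraction alone.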